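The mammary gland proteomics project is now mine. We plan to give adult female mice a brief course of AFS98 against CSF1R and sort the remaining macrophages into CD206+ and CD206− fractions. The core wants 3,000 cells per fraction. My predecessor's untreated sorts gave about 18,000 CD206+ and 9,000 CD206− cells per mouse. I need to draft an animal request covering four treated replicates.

Above all, I need a pilot that counts each fraction after our actual regimen. It would be easy to apply one overall depletion figure to both, but a total is weighted toward whichever population dominates. Knockout phenotypes won't settle it either, since needing CSF1R to develop differs from needing it over a few adult days.

Could I count on CD206+ cells surviving? Even in the submandibular gland, they can be relatively spared or markedly reduced depending on the lab, and the cause is untested. I have still less reason to assume sparing in another tissue.

First I'll confirm that the old yields came from mice matching ours in age and reproductive state. For the draft, I'll assume that only 0.05 of each fraction remains and label that as a placeholder. That leaves 900 CD206+ cells and 450 CD206− cells per mouse.

Next I multiply the core's requirement by a safety factor of 1.5, giving 4,500 cells. Dividing by each treated yield, and rounding up where needed, gives five mice and ten. The larger governs, so my provisional request is forty treated mice, plus controls and pilot animals.

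Then I'll dose a few mice with AFS98 and a few with isotype, keeping route, harvest day, digestion and gates as planned. Treated cells per gland divided by control cells per gland gives each retention. Percentages won't do, because one fraction can look enriched merely through loss of the other. I'll also stain sections for IBA1 and CD206 to see whether missing cells are gone or just poorly extracted.

Finally I'll redo the arithmetic. If CD206− retention turned out to be 0.5 while CD206+ retention stayed at 0.05, the CD206+ fraction would become limiting, at five mice per replicate. Only then will I fix the order. Even a fraction that keeps its numbers may have altered expression, so both need isotype samples at the core.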